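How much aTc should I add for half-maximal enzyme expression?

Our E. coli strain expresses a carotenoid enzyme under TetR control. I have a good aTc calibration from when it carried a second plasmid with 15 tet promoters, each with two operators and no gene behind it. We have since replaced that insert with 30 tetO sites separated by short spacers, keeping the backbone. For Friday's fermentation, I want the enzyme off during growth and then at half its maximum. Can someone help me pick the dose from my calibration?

Best answer: Your old calibration will probably give too high a dose. Both inserts have 30 operators, but bare, spaced operators sequester TetR more effectively than operators inside promoters, even promoters with no gene. With less TetR free, expect a response at lower aTc, lower fold induction and more enzyme during your supposedly off growth phase.

Transcription initiation may disturb repressor binding, although that is unproven and spacing could also matter. There is no established conversion factor, so recalibrate before Friday:

1. Titrate the old strain, the new strain and an empty-backbone control in your fermentation medium. Include zero aTc and doses well below your previous range.
2. Fit expression to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is the dose, αk the leak, k the amplitude, K the midpoint and n the steepness.
3. Dose at the new K for expression halfway between baseline and plateau. If leak is substantial, half the absolute maximum comes earlier, so read that dose from the new curve.

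If uninduced expression is too high, shorten the bare array. Reducing the dose cannot fix leak.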